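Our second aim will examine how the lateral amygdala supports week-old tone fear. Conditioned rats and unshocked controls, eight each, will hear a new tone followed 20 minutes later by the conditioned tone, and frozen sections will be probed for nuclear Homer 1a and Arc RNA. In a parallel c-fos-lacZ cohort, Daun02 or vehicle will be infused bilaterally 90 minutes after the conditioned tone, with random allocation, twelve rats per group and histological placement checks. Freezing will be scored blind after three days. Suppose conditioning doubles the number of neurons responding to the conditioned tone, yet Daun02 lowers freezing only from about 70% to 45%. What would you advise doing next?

Imagine we conclude that the mapped neurons carry only part of the memory, and that turns out to be wrong despite good placements and a clean vehicle group. Where could we have slipped?

One possibility is that we mapped with Arc but deleted through c-fos. To explain the remaining freezing, the two would have to mark substantially different cells. Both are induced by strong activity through overlapping calcium and MAP kinase pathways, largely in the same principal neurons, and we use the same conditioned tone. Their thresholds differ somewhat, but separate populations are unlikely.

The more plausible gap is between placing a cannula correctly and removing every relevant cell. Some responsive neurons will make too little β-galactosidase, some will lie beyond the infusion, and each recall recruits a slightly different set. Sparing even a modest fraction could support appreciable freezing. That limits what we can say about the residual 45%, but it doesn't undermine the reduction.

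We should also avoid expecting the two measurements to match numerically. Doubling the responsive population doesn't predict how far freezing will fall, because freezing isn't proportional to cell number and other parts of the circuit remain intact. A drop of 25 percentage points, about a third of the response, is a substantial effect for this method.

I would therefore proceed on the reading that these neurons contribute to expressing week-old tone fear. Next, we should perfuse about 90 minutes after the final test and count β-galactosidase or Fos in both groups, while comparing tone freezing with the pre-tone baseline. We should also add a group given Daun02 after a clearly distinct tone, where conditioned freezing should be spared. If many responsive cells survive, we improve coverage. Only if depletion is nearly complete and tone-evoked freezing persists should we look for support elsewhere.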